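An average understates an effect whenever it includes members that the treatment never fully reached. Cultured cells given three or more plasmids illustrate this. For unknown reasons, many that express one fail to express the others. Pooling every marker-positive cell therefore understates the output of complete cells, and each plasmid needs its own reporter.

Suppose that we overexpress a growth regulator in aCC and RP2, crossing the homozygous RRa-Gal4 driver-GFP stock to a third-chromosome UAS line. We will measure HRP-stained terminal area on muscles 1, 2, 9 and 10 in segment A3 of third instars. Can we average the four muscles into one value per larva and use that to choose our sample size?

This average also presumes that all its components were treated. Larval genotype serves as the single marker, and RP2 terminals may be the incomplete cells. Three of the four muscles could then dilute a real change, inflating the required sample or hiding the effect.

Although extra DNA does not rescue lipid transfection, dosage can matter here. One driver-GFP copy can label only aCC, on muscle 1, in third instars, while two add RP2, on the other three muscles. Because published experience is mixed, first score GFP on each muscle in a pilot. Until then, treat this outcross as aCC-only and size it on muscle 1. To include RP2, recombine the UAS transgene onto the driver chromosome in females, confirm all the transgenes, and cross back to the homozygous driver. Use two-copy controls, confirm overexpression in each neuron, and analyse their traceable terminals separately.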